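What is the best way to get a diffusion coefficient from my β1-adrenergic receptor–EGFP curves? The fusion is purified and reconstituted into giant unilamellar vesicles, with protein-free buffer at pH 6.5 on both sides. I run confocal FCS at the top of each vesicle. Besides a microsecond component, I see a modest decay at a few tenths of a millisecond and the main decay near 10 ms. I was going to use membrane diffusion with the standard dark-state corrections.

Fit one 2D diffusion component multiplied by triplet and blinking factors, as you intended:

G(τ) = (1/N)[1 − T + T·exp(−τ/τT)][1 − B + B·exp(−τ/τB)]/(1 + τ/τD) + G∞

T and B are the two dark-state amplitudes, N is the apparent particle number, and G∞ is the offset. Try starting values of 5 µs for τT, 0.3 ms for τB, and 10 ms for τD.

In living cells, a decay approaching a millisecond needs more care, because the focus reaches tagged receptors diffusing on intracellular membranes. Your bilayer has only protein-free buffer on either side, so no such pool exists and a 3D term would have nothing to describe. EGFP also flickers through protonation at mildly acidic pH, making blinking the sensible reading.

Center the focus on the membrane by maximizing the count rate, use low excitation power, and discard traces in which the vesicle drifts. Check that the weighted residuals scatter evenly. Then calculate D = w₀²/(4τD) from the calibrated lateral radius w₀, and report the mean and spread across vesicles.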